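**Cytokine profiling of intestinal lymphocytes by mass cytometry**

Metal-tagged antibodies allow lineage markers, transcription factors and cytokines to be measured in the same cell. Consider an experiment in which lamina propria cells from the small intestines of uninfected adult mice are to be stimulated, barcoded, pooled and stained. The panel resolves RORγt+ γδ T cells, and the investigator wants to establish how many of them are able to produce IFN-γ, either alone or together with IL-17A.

These cells need IL-23 priming to reveal their capacity, since PMA/ionomycin alone elicits almost no IFN-γ. The customary inducer, IL-12, undercounts them, chiefly by missing IL-17A/IFN-γ double producers.

Culture the suspension at 37°C with 40 ng/mL mouse IL-23 for 3 hours, leaving secretion unblocked. Continue for 3.5 hours with added PMA (50 ng/mL), ionomycin (750 ng/mL) and monensin (GolgiStop, 1 µL/mL). Count single and double producers, subtracting monensin-only background. Because data on IL-12's shortfall are sparse, gauge it in a parallel well primed with 20 ng/mL IL-12.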